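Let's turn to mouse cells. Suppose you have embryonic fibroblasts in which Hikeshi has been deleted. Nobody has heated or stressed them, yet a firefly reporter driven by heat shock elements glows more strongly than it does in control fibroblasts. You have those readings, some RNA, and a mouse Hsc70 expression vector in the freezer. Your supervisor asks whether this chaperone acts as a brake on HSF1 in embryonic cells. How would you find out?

Put a classical nuclear localization signal on that Hsc70. This matters more than anything else you will do, because HSF1 is mostly nuclear and these cells have lost the carrier that takes Hsc70 there. The signal lets it travel with importin-α/β instead.

Why not just flood the cell with the ordinary protein? Think about where it ends up. It sits in the cytoplasm with firefly luciferase, an unstable enzyme that HSP70 chaperones look after. Your light is roughly proportional to how fast the enzyme is made, multiplied by how long it stays active. You may have lengthened the second term without touching the first. So you add a repressor, and the light can go up.

I would bet on that rise here, but the evidence comes from one human knockout cell type, and the lifetime explanation is still a hypothesis. Don't carry the prediction over to heated cells, cells with working import, or other enzymes.

Your second step, then, is to titrate the nuclear version beside an untargeted one and one with an export tag, and look under the microscope to see where each goes. Put Hikeshi back in other wells for an independent rescue.

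Third, examine the enzyme. Express cytoplasmic or nuclear luciferase from a constitutive promoter, with and without chaperone. Give half the wells 25 μg/ml cycloheximide for two hours, and divide their light by that of the untreated half. That fraction is your retention.

Fourth, at every dose, divide your reporter reading by a parallel constitutive reading. Use the identical firefly variant, since Renilla may have different chaperone needs.

Finally, run qPCR on targets such as Hspa1a, Dnajb1 and Hsph1. Keep those that are well expressed and respond to HSF1 knockdown. If transcripts and light both fall, you have your brake. If light and retention rise while transcripts hold still, suspect a longer-lived enzyme. If transcripts climb too, HSF1 may really be more active.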